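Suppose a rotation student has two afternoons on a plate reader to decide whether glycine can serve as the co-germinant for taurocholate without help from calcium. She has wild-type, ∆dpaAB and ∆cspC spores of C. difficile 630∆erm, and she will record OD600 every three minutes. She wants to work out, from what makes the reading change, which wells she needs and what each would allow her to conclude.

Most people would first add EGTA and see whether germination stops. To see why that fails, trace where calcium comes from:

Calcium present = added calcium + calcium released by spores + trace background.

Omitting CaCl2 removes the first term. Wild-type spores still supply the second, stimulating their neighbors, so she needs ∆dpaAB spores, which lack the calcium dipicolinate store. These germinate in taurocholate and glycine with only the background remaining, although more slowly.

EGTA acts on that last term, and inhibition sets in at just 2–10 µM. However, OD600 reports the outcome of the whole pathway, so the trace flattens whichever necessary step fails. Calcium might be a cofactor downstream of sensing, or trace calcium might signal alongside glycine. Both would give the same flat line. A chelated well therefore cannot decide whether calcium is a co-germinant, and omission and depletion need separate experiments.

For omission, she puts ∆dpaAB spores in ordinary 50 mM HEPES and 100 mM NaCl, pH 7.5, at 37°C, with 0.2% taurocholate and 50 mM glycine. She calls this "no added calcium." The reading has two contributions:

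Observed OD600 fall = fall from germination + fall from settling.

Nongerminating ∆cspC spores supply the settling term. She should expect only a 10–15% fall in an hour, keep glycine at full strength because less can hide it, and confirm weak responses by SleC cleavage blot or time-lapse microscopy.

For depletion, she titrates EGTA to the lowest dose that largely blocks germination. Two additions, each present or absent, then give four wells: neither, EGTA, equimolar CaCl2, and both. At 5 µM, calcium partly reverses the block but adds no stimulation alone.

She should use these four wells to ask whether a trace metal is needed, and use germination in ordinary buffer to conclude that neither added calcium nor the store is required.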